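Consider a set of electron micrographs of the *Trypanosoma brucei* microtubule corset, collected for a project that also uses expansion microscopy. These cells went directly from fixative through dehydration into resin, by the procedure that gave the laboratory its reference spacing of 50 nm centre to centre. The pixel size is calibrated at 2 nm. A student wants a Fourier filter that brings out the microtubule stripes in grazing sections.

Centre the filter on the reference spacing, which is 50/2 = 25 pixels, or 0.04 cycles per pixel. Predicted spacings become unreliable when cells are swollen in a gel, because structures can expand unequally. There the corset shows a period near 300 nm, apparently sixfold, although gel, cell length and axonemes indicate about 4.7-fold, so a broad search must precede a narrow filter. These cells never entered a gel, and they share the reference's preparation. Keep a band around the expected frequency, perpendicular to the microtubules, and inverse-transform it as usual.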